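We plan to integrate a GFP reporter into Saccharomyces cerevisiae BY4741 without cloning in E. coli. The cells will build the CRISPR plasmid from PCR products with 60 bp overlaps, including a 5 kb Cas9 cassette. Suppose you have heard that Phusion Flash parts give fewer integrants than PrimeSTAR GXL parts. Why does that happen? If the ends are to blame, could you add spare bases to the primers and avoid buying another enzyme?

The cause is unknown. Phusion may leave incomplete ends, or it may copy this template poorly.

1. Skip the spare bases, as padding should not be expected to improve integration.
2. Buy PrimeSTAR GXL and make every plasmid part with it. Integration rises about 1.5-fold despite its lower fidelity, since omitted parts cost more edits than mutations do.
3. Re-amplify each purified, diluted part with 20-mers matching its extreme ends, because tailed primers would work even without the overlaps.
4. Transform once every part and an assembled control plasmid amplify and a water blank does not.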